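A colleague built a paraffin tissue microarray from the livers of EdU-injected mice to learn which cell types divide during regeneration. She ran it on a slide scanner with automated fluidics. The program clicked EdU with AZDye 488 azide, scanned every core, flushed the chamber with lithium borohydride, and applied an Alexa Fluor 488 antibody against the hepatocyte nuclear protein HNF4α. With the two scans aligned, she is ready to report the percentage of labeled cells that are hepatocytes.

Data like these arise when a program assigns the same channel to successive rounds, assuming that each bleach empties it. Borohydride does inactivate Alexa Fluor 488 on antibodies, but clicked AZDye 488 stays bright through repeated treatments. Her second scan therefore records HNF4α plus EdU, and a labeled endothelial or immune cell can be counted as a hepatocyte.

She should withhold the percentage and stain the next section of the array with HNF4α in far-red. If the antibody must stay green, she should reorder the program: stain and scan HNF4α, bleach with 1 mg/mL lithium borohydride for 15 minutes, scan to verify that it is gone, and click last. The click still works after borohydride.

Persistence has been described only qualitatively, in mouse paraffin sections, so she should also check her own setup. She can run a spare section through the original program without the HNF4α antibody. The share of EdU-positive nuclei that the software still calls hepatocytes estimates her false-positive rate.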